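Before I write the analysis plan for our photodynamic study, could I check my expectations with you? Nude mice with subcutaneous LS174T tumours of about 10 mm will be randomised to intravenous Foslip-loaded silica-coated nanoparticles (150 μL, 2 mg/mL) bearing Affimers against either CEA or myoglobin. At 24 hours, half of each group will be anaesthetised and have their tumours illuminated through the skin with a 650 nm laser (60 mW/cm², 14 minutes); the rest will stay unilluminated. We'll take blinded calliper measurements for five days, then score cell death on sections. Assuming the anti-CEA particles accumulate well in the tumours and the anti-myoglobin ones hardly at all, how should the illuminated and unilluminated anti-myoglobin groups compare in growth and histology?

Foslip kills by making singlet oxygen, so it needs drug and light in the same place. Your illumination delivers about 50 J/cm², but the anti-myoglobin tumours will contain hardly any drug to excite. Could the laser cook them anyway? Heating usually starts to matter above roughly 150 to 200 mW/cm². At 60 mW/cm², in unpigmented tissue that absorbs red light weakly, I'd expect a couple of degrees of warming at most, well short of injury in 14 minutes.

So the two anti-myoglobin groups should grow at essentially the same rate and have similar cell death scores, including the background central necrosis common in tumours this size.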